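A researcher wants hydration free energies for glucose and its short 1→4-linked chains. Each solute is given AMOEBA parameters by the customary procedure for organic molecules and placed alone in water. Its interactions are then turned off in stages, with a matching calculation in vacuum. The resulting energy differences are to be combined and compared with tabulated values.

These solutes carry many hydroxyls, so any error in that group's parameters is counted many times.

To see where it enters, follow the cycle. Remove electrostatics in vacuum, transfer the noninteracting solute, then restore its van der Waals and electrostatic interactions in water. With each term defined as a removal, ΔG(hydration) = ΔG(elec, vac) − ΔG(elec, aq) − ΔG(vdW, aq).

The middle term includes the cost of breaking hydrogen bonds. Customary parameterization weakens these by scaling hydroxyl oxygen quadrupoles to 0.6–0.7, factors chosen for small alcohols. With n hydroxyls, hydration becomes roughly n kcal/mol less negative, or about five for glucose and eight for a disaccharide. The vacuum leg contains no bonds to water and cannot cancel this.

It follows that oxygen quadrupoles should stay at gas-phase strength. Check the final file for a scale factor s, replace each affected component Q with Q/s, add no hydrogen scaling, and simulate in triplicate.

Because the reference energies are uncertain, check hydrogen bonding and dilute diffusion too. Concentrated solutions will diffuse even more slowly, and other sugars require testing at both 0.7 and 1.0.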